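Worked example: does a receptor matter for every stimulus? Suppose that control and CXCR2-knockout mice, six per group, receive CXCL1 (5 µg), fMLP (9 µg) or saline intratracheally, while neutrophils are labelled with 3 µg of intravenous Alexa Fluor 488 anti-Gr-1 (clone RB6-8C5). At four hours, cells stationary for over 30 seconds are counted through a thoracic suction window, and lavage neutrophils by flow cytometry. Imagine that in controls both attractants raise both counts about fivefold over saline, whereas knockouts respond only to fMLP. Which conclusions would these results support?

The informative comparison is between the two attractants within the knockout. Failure to respond to CXCL1 alone could mean that its neutrophils are unavailable or generally unable to migrate. A response to fMLP, which acts through formyl peptide receptors, shows that they can still accumulate in the lung and reach the airspace.

One concern is the label, since RB6-8C5 can deplete neutrophils and alter their behaviour. Depletion, however, usually uses roughly 100 µg or more, whereas 3 µg is an ordinary imaging dose. Every group receives it, controls respond fivefold, and knockouts respond to fMLP. To create this pattern, the antibody would have to block only the CXCL1 response and only in knockouts, which is implausible. Its weaker binding to Ly6C-bearing monocytes is also unlikely to explain a matching change in lavage neutrophils.

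Another concern is that neutrophils normally pause in lung capillaries, and a suction window can add to this, so stationary cells have not necessarily left the blood. The saline groups share that background, however, and lavage independently shows entry into the airspace. Any difference in circulating neutrophil numbers between genotypes would affect both stimuli and would not explain the selective failure.

The results would support the conclusion that, at these doses and at four hours, CXCR2 is required for CXCL1-induced neutrophil arrest and airspace recruitment, but is not required for recruitment by fMLP. The defect is therefore specific to the stimulus. CXCR2 could still contribute partly to the fMLP response if that response is smaller in knockouts, and a whole-animal knockout does not identify which cell type needs the receptor.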